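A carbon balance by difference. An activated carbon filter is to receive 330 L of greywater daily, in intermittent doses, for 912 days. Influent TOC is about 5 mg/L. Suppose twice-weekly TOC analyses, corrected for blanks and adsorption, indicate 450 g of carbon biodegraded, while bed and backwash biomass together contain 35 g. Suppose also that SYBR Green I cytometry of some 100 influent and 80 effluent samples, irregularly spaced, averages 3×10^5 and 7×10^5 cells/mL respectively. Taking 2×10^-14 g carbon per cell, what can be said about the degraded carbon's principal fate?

The obvious reading is that most of the carbon was respired. The filter treats about 301,000 L, and the net increase of 4×10^5 cells/mL amounts to 1.2×10^14 exported cells, or about 2.4 g of carbon. Adding the 35 g in the bed and backwash gives roughly 37 g of biomass, only 8% of the 450 g degraded.

Irregular sampling could miss bursts of cells released at the start of a dose, so washout might be underestimated. For biomass to account for even half the degraded carbon, however, washout would have to reach 190 g, about 80 times the estimate. The effluent would need to average roughly 3×10^7 cells/mL over the entire run, against a measured 7×10^5 across 80 samples. That is not a credible sampling error. Even a tenfold underestimate would raise the biomass share to only 13%.

The original reading holds. By difference, roughly 410 g, or about 90% of the biodegraded carbon, was mineralised to CO2.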